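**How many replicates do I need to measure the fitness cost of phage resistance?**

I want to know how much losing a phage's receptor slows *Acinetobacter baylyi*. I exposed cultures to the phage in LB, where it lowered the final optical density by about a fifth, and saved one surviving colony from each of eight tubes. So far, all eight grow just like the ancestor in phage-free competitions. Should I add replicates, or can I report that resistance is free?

**Best answer:** Your isolates may not be mutants. With such weak killing, sensitive cells displaying little receptor can dominate the survivors, so you could be competing the ancestor against itself.

Run 24-hour growth curves with and without phage in LB and minimal media. Choose a medium with visible clearing and a low ratio of infected to control curve area. Preculture, reselect, purify and retest in it, confirming lost adsorption before measuring costs.

Switching media does not work in every lab or system, so check whether it clears your ancestor while your isolates keep growing.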